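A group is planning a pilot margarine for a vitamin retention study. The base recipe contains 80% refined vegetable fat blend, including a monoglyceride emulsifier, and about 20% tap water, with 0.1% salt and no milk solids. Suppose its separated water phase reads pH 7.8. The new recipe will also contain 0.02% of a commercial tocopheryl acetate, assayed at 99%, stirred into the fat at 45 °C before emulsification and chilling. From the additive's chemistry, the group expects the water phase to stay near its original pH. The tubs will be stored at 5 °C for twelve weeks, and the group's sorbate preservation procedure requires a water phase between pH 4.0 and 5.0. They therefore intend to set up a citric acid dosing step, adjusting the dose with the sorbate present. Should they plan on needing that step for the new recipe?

Tocopheryl acetate is a neutral, fat-soluble ester. Its acetate is covalently bound, and it has no group that will release a proton in this pH range, so I expect it to remain in the fat and leave the water alone. To make citric acid unnecessary, something accompanying it or formed from it would have to bring the water from pH 7.8 down to at least 5.0.

Could the unassayed 1% do that? A kilogram of margarine contains 200 mg of additive, and so about 2 mg of other material. If I treat all of that as acetic acid and put it into the 200 mL of water, I get about 0.17 millimolar. That would noticeably acidify pure water, and there are no milk proteins here to buffer it. However, tap water giving a pH of 7.8 ordinarily contains bicarbonate at around half a millimolar to several millimolar. Even at the low end, my pessimistic impurity estimate leaves the pH above 6.

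Hydrolysis could supply more, about 2 millimolar if every ester molecule split. But this is a stable ester sheltered in refined fat, warmed only to 45 °C and then held at 5 °C. I would expect very little to split in twelve weeks, and acid appearing late would not protect the tubs at the start anyway.

The sorbate itself matters more to the dose. If it is added as the usual potassium salt, it will consume acid as the pH approaches its pKa of about 4.8, with over a third becoming protonated by pH 5.0. Adding it as sorbic acid would lower the pH, but bicarbonate and loss into the fat would make that an unreliable way to reach the target. The group's intention to adjust the dose with sorbate present already covers this.

I am confident that the vitamin will not supply the required acidity, although I cannot calculate the citric acid dose without the water's alkalinity and the sorbate level. They should set up the dosing step as planned.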